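A control that shifts the readout in the same direction as the treatment subtracts part of the effect being sought.

Fly researchers block synaptic release with a protein and use a disabled version as their reference. That version can slightly change neuronal branching too, possibly because some activity remains, so the blocker's effect looks smaller.

Pharmacologists pair the compound CLR01 with CLR03, which lacks its binding arms. In serum-free fibroblasts, CLR03 lowers viability at doses where CLR01 does not, for unknown reasons, making true inhibition seem feeble. Both controls were presumed harmless because of what had been removed.

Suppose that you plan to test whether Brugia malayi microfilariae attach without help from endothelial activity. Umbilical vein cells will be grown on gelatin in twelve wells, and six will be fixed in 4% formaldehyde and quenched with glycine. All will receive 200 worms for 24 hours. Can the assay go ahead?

Fixed cells are your disabled version, and worm counts replace branching or viability. Here the control's effect may be large: fixation can increase adherence at least tenfold, and quenching is not known to prevent it. You could dismiss a role for activity, or infer that it opposes attachment. Since other labs report mixed outcomes, revise the plan to check.

1. Make the inactive arm with sodium azide, for two hours at 37°C, using the lowest effective dose that keeps cells confluent.
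2. Wash five times in warm PBS.
3. Confirm inactivity and coverage immediately and at 24 hours, and check worm motility.
4. Run live and coated cell-free wells alongside, with matched serum.
5. Analyse fixed wells separately as modified surfaces. A rise confined to them implicates the fixative.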